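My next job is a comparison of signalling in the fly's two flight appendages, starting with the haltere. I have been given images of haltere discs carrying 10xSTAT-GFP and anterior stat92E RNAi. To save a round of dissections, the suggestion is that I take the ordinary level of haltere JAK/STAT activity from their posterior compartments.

Untargeted cells can signal above normal when their neighbours lose JAK/STAT. In wing discs, the pathway curbs its own ligand, Unpaired, and anterior knockdown releases enough extra to alter posterior fate. My supposed ordinary level could therefore be too high. Halteres may differ, so I will check by in situ whether upd rises, and take my baseline from the same region of separate control halteres. If we need a confined block later, I will choose tailless, dominant-negative Dome, which captures the ligand that RNAi lets escape.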